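A replication biochemist would naturally assume that Orc4-R267A, a mutation that stops the origin recognition complex from hydrolysing ATP, leaves its grip on DNA intact. Under stringent conditions, however, ATP no longer stimulates the mutant's DNA binding. Failures caused by weak binding are then attributed to hydrolysis.

A virologist might similarly trust L95D to stop an equine viral RNA export protein, Rev, from associating with itself. The mutation also disrupts its localization to the nucleus, so export fails even for RNAs that need little self-association. In both cases, unintended damage inflates the importance of the intended target.

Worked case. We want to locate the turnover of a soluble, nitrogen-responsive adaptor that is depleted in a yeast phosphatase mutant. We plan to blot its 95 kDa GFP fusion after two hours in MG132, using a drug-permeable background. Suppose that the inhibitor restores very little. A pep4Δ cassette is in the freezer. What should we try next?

The obvious move again rests a mechanism on one mutation whose other effects are unmeasured. Where processes depend on common equipment, breaking it can interrupt several at once.

Here the target is vacuolar proteolysis. The counterpart of weak DNA binding or misplaced Rev may be altered nutrient signaling, which could remove the phosphorylation that destabilizes the adaptor. Unlike those defects, this one is conjectural, but it would make degradation elsewhere look vacuolar.

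Confirm that MG132 stabilizes a known proteasome substrate, then make the deletion, remembering that pep4Δ can restore nearly normal abundance without detectable delivery to the vacuole. Locate the recovered protein against a CMAC vacuolar stain. Test whether the protease-competent mutant has luminal GFP and a free GFP band near 27 kDa. Compare phosphatase-treated and untreated extracts for a change in modification. If the rescued adaptor is cytoplasmic, report that its loss depends on vacuolar proteases, possibly indirectly, and leave the site unresolved.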